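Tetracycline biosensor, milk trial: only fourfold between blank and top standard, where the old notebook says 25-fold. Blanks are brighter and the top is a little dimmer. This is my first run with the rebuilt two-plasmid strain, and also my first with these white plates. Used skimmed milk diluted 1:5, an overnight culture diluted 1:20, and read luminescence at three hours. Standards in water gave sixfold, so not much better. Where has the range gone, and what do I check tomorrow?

My bet is leaky repression in the rebuilt strain, with too little TetR for the reporter's copy number. Plate crosstalk or afterglow comes second. Milk is a minor factor, since water is nearly as bad.

Tonight, start three rebuilt colonies with both antibiotics, plus the old strain if available. Tomorrow, run blanks and fresh top standards in water at matched OD, in both plate types. Put medium-only wells beside and far from the brightest wells, and hold plates in darkness for ten minutes before reading.

If only the rebuild is poor, check both plasmids and their origins, then strengthen tetR expression or lower reporter copy number. If medium-only wells glow, space samples out or use black plates. If everything is poor, try fresh medium and hourly reads.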